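A medaka researcher would naturally assume that DNA constructs giving equal protein yields after the usual injection into the fish egg's cytoplasm are equally good. Injected into yolk, however, one can far outproduce another, possibly because its promoter is especially active in the surrounding layer.

A cell biologist might similarly trust 37°C for every respiration assay. Yet fat cells adapted to 31°C can lose their lead in maximal respiration when measured warm, for reasons still unknown. The shared pattern is that a default setting keeps one contender from showing its best.

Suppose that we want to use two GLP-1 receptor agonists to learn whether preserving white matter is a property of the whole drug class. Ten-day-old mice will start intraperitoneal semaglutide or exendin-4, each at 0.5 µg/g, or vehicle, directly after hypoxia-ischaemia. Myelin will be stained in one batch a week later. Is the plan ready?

Again, different contenders meet a single default, which will understate any that it fits badly.

| Case | Default | Underrated contender | False conclusion |
|---|---|---|---|
| Eggs | Cytoplasm | Construct that excels in yolk | It yields no more |
| Fat cells | 37°C | Cool-adapted cells | They gain no capacity |
| Pups | 0.5 µg/g | Semaglutide | It cannot protect |

The last row rests on a fact that the others cannot predict. This dose of semaglutide, but not of exendin-4, can cause fast, persistent hypoglycaemia and deaths in injured pups. That probably masks protection, so we might reject a class effect on unsound grounds. Because the default here does harm, the remedy includes treating that harm.

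Amend the plan before running it:

- Measure blood glucose in injured pups from each group before dosing and after 30 minutes, 2 hours and 24 hours.
- Treat any fall with oral glucose, starting at 2 mg/g, and verify recovery.
- Test a single 0.25 µg/g semaglutide injection with glucose against vehicle with glucose, and confirm normal readings and no excess deaths before interpreting the myelin.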